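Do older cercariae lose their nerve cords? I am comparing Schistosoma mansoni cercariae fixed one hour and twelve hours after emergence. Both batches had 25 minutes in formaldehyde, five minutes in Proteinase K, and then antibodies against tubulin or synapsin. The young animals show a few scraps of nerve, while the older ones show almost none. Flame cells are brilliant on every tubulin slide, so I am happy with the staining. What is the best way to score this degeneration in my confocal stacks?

Scoring these stacks could lead you to report degeneration in animals whose nerves are intact. Proteinase K impairs synapsin staining, probably by digesting the epitope. Just five minutes at 2 µg/mL also often erases neural tubulin labeling while flame cell cilia stay bright. Your flame cells therefore cannot vouch for the nerves, and digesting longer is likely to make matters worse.

Repeat both ages with fresh animals and **no protease**, using the monoclonal raised against Drosophila synapsin. PBSTx below means PBS with 0.3% Triton X-100.

1. Vigorously mix the suspension with an equal volume of 8% formaldehyde in artificial pond water, giving 4%. **Fix for 2 hours.**
2. Rinse in PBSTx, letting the animals settle or spinning them for a few seconds.
3. **Permeabilize for 20 minutes in 1% SDS in PBS.** I would use room temperature, because SDS precipitates when cold.
4. Rinse in PBSTx, then block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
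5. Leave in primary antibody overnight at 4 °C, then wash for more than 2 hours.
6. Apply fluorescent secondary at 1:400–1:500 overnight at 4 °C. Wash, counterstain with DAPI and mount.

In the young animals, look for a cephalic neuropil surrounded by nuclei, cords and commissures in the head, and two tail cords. If these are faint, substitute a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50. Compare ages only once that anatomy appears reliably.

The evidence for protease damage is qualitative, so there is no correction factor for your existing images. To see the effect yourself, split one fixed batch, digest half, and compare nerves and flame cells separately.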